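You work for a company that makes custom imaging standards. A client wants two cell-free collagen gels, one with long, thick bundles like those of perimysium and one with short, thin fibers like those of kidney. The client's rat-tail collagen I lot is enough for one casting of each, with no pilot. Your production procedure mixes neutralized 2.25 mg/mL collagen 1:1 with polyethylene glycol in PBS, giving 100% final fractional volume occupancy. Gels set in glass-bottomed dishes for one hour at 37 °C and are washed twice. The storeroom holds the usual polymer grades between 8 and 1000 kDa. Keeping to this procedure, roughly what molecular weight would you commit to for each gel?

Both gels get the same collagen, temperature and nominal volume occupancy, so it is tempting to expect the bigger polymer to make the bigger fibers. But equal occupancy hides very different amounts of PEG. With a hydrodynamic radius near 2.5 nm, 8 kDa needs roughly 200 mg/mL to fill the volume. At 1000 kDa, with a radius near 40 nm, we need only about 7 mg/mL, and have thousands of times fewer coils.

That changes the force pushing collagen together. The small polymer exerts a much greater osmotic pressure and is excluded from the gaps between neighbouring collagen molecules and fibrils, strongly favouring side-by-side association. The large polymer acts over a longer distance, but weakly, and a collagen molecule only 1.5 nm wide can pass through its open coils. Those overlapping coils should also hinder long fibrils from moving into alignment. Both effects point toward bundles with small PEG and finer, more separate fibers with large PEG.

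Could faster nucleation reverse this? A little 8 kDa PEG can divide the collagen among more nuclei and give a finer mesh. At around 20% polymer, though, we are in the range where collagen is driven out of solution, so even thin fibrils should be gathered into bundles. Their length is less predictable than their thickness.

Our final collagen concentration, about 1.1 mg/mL, is low but sufficient to gel, and an hour at 37 °C should be adequate. The shared lot cannot explain a difference between dishes, and washing out PEG should not dissolve assembled fibrils at neutral pH.

We will cast the perimysium-like gel with 8 kDa PEG and the kidney-like gel with about 1000 kDa, calculating each concentration separately for 100% final occupancy. We are moderately confident of the thick-versus-thin contrast, and less sure how closely the fiber lengths will match the tissues.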